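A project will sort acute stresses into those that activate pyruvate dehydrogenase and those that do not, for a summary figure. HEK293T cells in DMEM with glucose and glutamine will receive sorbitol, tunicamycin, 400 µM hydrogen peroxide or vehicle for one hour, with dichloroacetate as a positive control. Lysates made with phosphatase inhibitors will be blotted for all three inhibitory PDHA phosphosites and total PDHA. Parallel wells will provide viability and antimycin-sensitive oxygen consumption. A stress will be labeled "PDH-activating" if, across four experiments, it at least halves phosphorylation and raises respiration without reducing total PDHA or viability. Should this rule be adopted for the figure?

The blots register how much inhibitory phosphate sits on PDHA, and antimycin-sensitive oxygen consumption registers electron flow through complex III from any fuel. The label would tell readers that more pyruvate is being converted to acetyl-CoA. To get there, the dephosphorylated complex must be catalytically competent and supplied with substrate, and the extra respiration must come from its work.

Several simpler errors are already covered. Phosphatase inhibitors guard against dephosphorylation after lysis, total PDHA excludes loss of the protein, and blotting all three sites avoids missing one that stays inhibitory. Viability addresses cell death. Dichloroacetate shows that the assays respond to real activation, but it cannot show that only real activation produces that response.

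What remains assumed is that the two readouts are causally connected. These cells have glutamine, which can support respiration through α-ketoglutarate without passing through PDH, and stress can increase oxygen consumption by raising ATP demand or proton leak. Meanwhile, peroxide could inhibit the PDH kinases while also oxidizing the lipoyl groups the complex needs, or restrict pyruvate supply by inhibiting GAPDH. A living cell could therefore lose PDHA phosphorylation and respire faster while its PDH flux stays flat or falls. Reports on peroxide's net effect on PDH are mixed, so I cannot say that this will happen, but it is a specific risk for one of the three stresses, and four experiments would simply reproduce the misclassification.

The missing observation is carbon passing through the enzyme. A short pulse of uniformly labeled carbon-13 glucose at the end of the hour, sampled before labeling plateaus, would provide it. I would read M+2 acetyl-CoA or citrate against M+3 pyruvate, alongside pool sizes, so that altered glycolysis is not mistaken for altered PDH, with vehicle and dichloroacetate as references.

I would not adopt the rule as written. Add the tracer pulse and call a stress PDH-activating only if it increases that transfer of label. Any stress that halves phosphorylation without doing so should appear in the figure as causing PDHA dephosphorylation without a detectable rise in flux, whatever its respiration does.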